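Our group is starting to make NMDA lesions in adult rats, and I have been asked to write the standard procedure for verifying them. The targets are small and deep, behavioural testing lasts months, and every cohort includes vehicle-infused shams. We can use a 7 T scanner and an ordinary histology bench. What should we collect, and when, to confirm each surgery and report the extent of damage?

Write two measurements into the procedure.

**On surgery day, decide whether it worked.** One hour after infusion, run T2-weighted turbo-RARE with TR 2000 ms, effective TE 48 ms and 0.3 mm slices. Locate the tip, total the bright areas and multiply by slice spacing. Successful infusions stand out, while failures resemble the nearly blank shams. Waiting days only lets the signal shrink. Never report this figure as damage, because it runs about five times too high, inconsistently across rats.

**After perfusion, determine the extent.** Label 40 µm sections for NeuN, pick a random starting section and outline the region lacking neurons on every fourth one. Volume equals total area × 0.16 mm. Add sections if the Gundersen-Jensen coefficient of error exceeds 7%. Cresyl violet shows glia too, so expect low-magnification outlines to recover only half the lesion, or less at your survival times.

**Validate locally first.** Support is narrow, and not every laboratory sees this pattern. Match your first scans, shams included, to histology before fixing an exclusion threshold, and repeat whenever the scanner, dose or target changes.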